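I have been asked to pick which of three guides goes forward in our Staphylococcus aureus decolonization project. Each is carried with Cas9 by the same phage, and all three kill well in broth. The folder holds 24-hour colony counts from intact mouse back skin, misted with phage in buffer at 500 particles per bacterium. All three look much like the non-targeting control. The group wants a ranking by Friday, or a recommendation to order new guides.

Normally I would rank by log reduction, but these counts could hide three good guides. A mist dries on skin in roughly a quarter of an hour, while killing takes hours. Even after phage has attached and injected its DNA, the cell must make Cas9 and the guide, which it probably cannot do well once dry.

So I will repeat the test in hydrogel before ordering anything. I need a sterile, water-based gel without antimicrobials that harms neither phage nor strain. For 2 × 10⁴ CFU per site, I will mix 10 µL of stock at 10⁹ particles/mL into 40 µL of gel, cover the patch and leave it wet. Non-targeting phage gets identical gel, and I will include gel alone.

A pilot must show that sites stay moist as long as broth killing takes. Otherwise every group gets more gel or a non-absorbent cover, sampled at harvest. Then I can rank by mean log₁₀ CFU, non-targeting minus targeting.

The evidence is thin, and gel might simply improve contact, so I will keep buffer arms to see whether the vehicle matters.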